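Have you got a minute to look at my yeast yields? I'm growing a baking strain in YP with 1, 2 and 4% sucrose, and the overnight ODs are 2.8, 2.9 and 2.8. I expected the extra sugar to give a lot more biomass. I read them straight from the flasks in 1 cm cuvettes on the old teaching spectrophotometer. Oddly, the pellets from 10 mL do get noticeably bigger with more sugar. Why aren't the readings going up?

Your spectrophotometer has almost certainly hit its ceiling. At an OD of 2.8, less than 0.2% of the light reaches the detector, and stray light and multiple scattering flatten the response. The bigger pellets suggest that the extra sugar really is giving you more biomass.

Dilute each culture 1:20 and 1:50 in water or saline, blank against equally diluted YP, and aim for readings of 0.1 to 0.5 at 600 nm. Go to 1:100 if needed. Multiply back by the dilution factor, and if two dilutions agree, you're in the linear range. Yeast settles quickly, so swirl the flask before sampling and mix the cuvette just before reading. Corrected overnight ODs of 10 or more are common in rich medium.

For a proper yield, wash the pellet from 10 mL, dry it to constant weight in a preweighed tube and divide by the sugar consumed. Include a flask without sucrose, since YP supports some growth by itself.

Don't expect four times the biomass from four times the sugar. Baker's yeast ferments much of it to ethanol even in air, and oxygen or other nutrients can become limiting. If the corrected values still level off, fill flasks to no more than a fifth of their volume, shake at 200 to 250 rpm and read again at 48 hours.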